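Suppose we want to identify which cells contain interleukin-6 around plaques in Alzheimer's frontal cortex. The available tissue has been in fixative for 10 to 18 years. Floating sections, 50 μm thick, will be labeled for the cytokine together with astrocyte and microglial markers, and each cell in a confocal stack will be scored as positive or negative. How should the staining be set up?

Begin with how a score arises. A cell is called positive when its fluorescence rises visibly above the local background, which depends on both its contents and the success of the stain.

In human cortex fixed for years, one 72-hour incubation leaves some antibodies faint or confined to the section's faces. A dark cell may therefore still contain the target. Further rounds of primary improve such labeling without retrieval, so initial weakness cannot establish that the epitope has been destroyed either.

It follows that a poor cytokine stain should be tested by varying the number of rounds while holding everything else constant. Give one section a single 72-hour round at 4 °C and its neighbor three, renewing the antibody at its ordinary dilution each time. Only then wash and add secondary. Because tissue and secondary contribute fluorescence of their own, include a section without primary. Because the shortfall can depend on depth, compare both superficial and central planes at the same settings.

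If three rounds distinguish cells from background more sharply, score the cohort on that schedule. Otherwise, try retrieval or a second interleukin-6 antibody before scoring.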